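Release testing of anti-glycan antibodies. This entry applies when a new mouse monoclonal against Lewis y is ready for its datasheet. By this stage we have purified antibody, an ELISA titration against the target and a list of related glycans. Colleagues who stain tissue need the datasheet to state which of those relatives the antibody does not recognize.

The customary single-carrier ELISA can miss cross-reactivity, because even a verifiably coated glycan may be unsuitably presented. How often this happens is unknown, so check directly.

1. Test every relative on both polyacrylamide and human serum albumin, since either could miss binding. Subtract the matching glycan-free carrier's signal.
2. Run at 4°C and your usual temperature, because cold can reveal weak binding.
3. Compare glycosyltransferase-transfected and empty-vector cells to check natural presentation.
4. List "no detectable binding" only when both carriers fail at both temperatures, controls work and the cells raise no contradiction.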